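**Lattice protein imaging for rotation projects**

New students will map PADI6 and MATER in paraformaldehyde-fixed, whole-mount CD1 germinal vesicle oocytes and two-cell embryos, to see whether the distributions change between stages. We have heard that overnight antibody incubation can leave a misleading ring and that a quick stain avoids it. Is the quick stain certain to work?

Use a one-hour, room-temperature primary incubation on the day of fixation. It gives signal throughout the cytoplasm for these proteins and stages and is the best choice available, but labs' results differ, so it comes with a check and no guarantee.

1. Collect in the morning, because oocytes left overnight before staining can develop the ring even in buffer.
2. Fix in 4% paraformaldehyde, wash, and treat with 0.5% Triton X-100 to admit antibody. Allow 30 minutes for each treatment.
3. Wash for five minutes, three times, in PBS with 1% BSA and 0.5% normal goat serum to limit background.
4. Give primary and then secondary one hour each at room temperature, washing after both, and mount. This avoids the long incubation that creates the ring.
5. On your first run, stain some of each fixed batch overnight and image at equal settings, to see whether timing matters at our bench.
6. Confirm any remaining cortical enrichment in sections, which expose the interior. Slight apical enrichment in embryos may be real.

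Base the comparison between stages on the same-day slides.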